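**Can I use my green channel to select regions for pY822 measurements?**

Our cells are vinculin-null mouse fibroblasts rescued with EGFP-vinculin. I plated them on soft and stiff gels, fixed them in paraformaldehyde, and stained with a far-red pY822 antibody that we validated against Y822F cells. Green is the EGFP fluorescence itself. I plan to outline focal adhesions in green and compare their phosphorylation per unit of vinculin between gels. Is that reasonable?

**Best answer:** Yes. Segment the adhesions, subtract background from both channels, divide mean pY822 by mean EGFP, and compare this relative index at matched imaging settings.

Such masks cause trouble when a total antibody overlooks the phosphorylated form. That happens in fixed developing mouse heart, where V9131 and V4505 miss cytoplasmic pY822 puncta, possibly because of altered folding. Your reference is the fluorescence of a tag carried by all the vinculin in these cells, so no epitope has to be accessible for it to show up. Go ahead with your adhesion analysis.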